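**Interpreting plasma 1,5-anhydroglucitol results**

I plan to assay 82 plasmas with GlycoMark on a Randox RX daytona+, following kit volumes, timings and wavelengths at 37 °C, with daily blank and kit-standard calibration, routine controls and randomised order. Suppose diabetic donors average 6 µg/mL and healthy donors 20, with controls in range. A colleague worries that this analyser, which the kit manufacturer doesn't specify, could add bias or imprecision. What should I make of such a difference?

GlycoMark is a two-step enzymatic colour assay. Glucose is first converted to a form that does not react, and pyranose oxidase then oxidises 1,5-anhydroglucitol, producing hydrogen peroxide that is measured through a coloured product. The analyser has to dispense accurately, hold the temperature and read absorbance at the right times and wavelengths. These are routine tasks for an open clinical chemistry instrument, and you are keeping the kit's settings.

Could the unlisted analyser nevertheless account for your result? Calibrating on the same instrument cancels most systematic differences in dispensing or optics, and controls in range argue against a substantial remaining error. Any such bias would also apply to both groups. A proportional error of 10%, for example, would turn 6 and 20 into 6.6 and 22 µg/mL, leaving the ratio intact, while a constant offset would leave the gap intact. Randomised order prevents drift from systematically favouring either group. Imprecision, typically a few per cent for this kind of assay, would add a little scatter and largely average out across 82 samples. None of this approaches a gap of 14 µg/mL.

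The values also make physiological sense. When blood glucose exceeds the renal threshold, roughly 180 mg/dL, glucose in the tubules competes with 1,5-anhydroglucitol for reabsorption, so more is lost in urine and the plasma concentration falls. A mean of 20 µg/mL is typical of healthy adults, whereas values below about 10 suggest recent hyperglycaemia.

You should treat the difference as real, and report it with its confidence interval, naming the analyser in your methods. Your diabetic donors have about 70% less plasma 1,5-anhydroglucitol than your healthy donors, consistent with episodes of glycosuria over the preceding one to two weeks.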